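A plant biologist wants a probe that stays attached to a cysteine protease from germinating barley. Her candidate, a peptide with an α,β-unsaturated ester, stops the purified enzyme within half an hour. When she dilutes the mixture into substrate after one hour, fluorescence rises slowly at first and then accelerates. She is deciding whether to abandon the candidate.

Traces like hers arise when inhibited enzyme releases its ligand after dilution and resumes work. Only molecules that are not yet permanently modified can do so.

**Question 1. Why is it too soon to discard the probe?**

A weak electrophile may occupy the active site in minutes yet require hours to become irreversibly attached. Loss of activity times only the inhibition. Both a reversible ligand and an unfinished inactivation could produce her trace.

**Question 2. Which experiment separates these possibilities?**

She should preincubate enzyme with excess probe for about 1 and 12 hours, assuming both are stable enough, and dilute each sample 100-fold into substrate at around five times Km. Recovery is the final rate divided by that of solvent-treated enzyme kept equally long. Fresh enzyme would make natural ageing look like labelling.

**Question 3. What outcome would justify keeping it?**

Recovery that dwindles towards zero would suggest slow, permanent attachment, whereas substantial, unchanging recovery would indicate reversibility over those hours. Two points cannot prove a mechanism, so she should add others, look for upward curvature, and test for a persistent adduct by native mass spectrometry after removing unbound probe.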